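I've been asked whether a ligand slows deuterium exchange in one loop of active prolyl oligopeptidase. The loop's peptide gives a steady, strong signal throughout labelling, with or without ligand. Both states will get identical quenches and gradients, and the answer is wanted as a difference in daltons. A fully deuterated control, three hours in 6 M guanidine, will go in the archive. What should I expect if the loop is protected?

Back-exchange is the obvious worry, but identical handling should remove the same fraction of label from both states.

What catches my eye is an enzyme left for hours with something it could attack. Unless a reaction is stopped, waiting uses up the starting material. This protease can cut itself even in strong guanidine, perhaps because unfolded molecules feed those still active. My control may therefore lack peptides containing proline or alanine, and for percent uptake I'd want it prepared both with and without inhibitor.

But that tube never enters my calculation. I'm subtracting one labelled mass from another, and neither sample undergoes the long denaturation. Even if the loop peptide vanished from the control, the difference would stand. I'll run the usual protocol, report uptake as uncorrected, and expect a protected loop to gain less mass with ligand.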